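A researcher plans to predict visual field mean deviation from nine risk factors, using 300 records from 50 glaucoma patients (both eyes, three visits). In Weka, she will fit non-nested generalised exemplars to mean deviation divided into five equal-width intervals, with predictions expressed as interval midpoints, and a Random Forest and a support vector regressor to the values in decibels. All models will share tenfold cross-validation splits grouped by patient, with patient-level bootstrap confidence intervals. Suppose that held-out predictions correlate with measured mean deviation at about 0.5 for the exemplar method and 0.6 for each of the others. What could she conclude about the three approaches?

I notice that the exemplar method has a different task from the others: it can give only five answers, while they predict continuously. I want to compare that handicap with the 0.1 gap.

If mean deviation spans roughly 30 dB, each interval is 6 dB wide, and rounding adds an error with a standard deviation of about 1.7 dB. Against an assumed patient spread of 6 dB, that looks small, since perfect classification would still correlate at about 0.96. But these models are far from perfect. A calibrated predictor correlating at 0.6 has predictions with a spread of only about 3.6 dB. Rounding those to midpoints multiplies the correlation by roughly 0.9, giving 0.54. About half the gap could therefore arise with no difference in learning ability. The loss could be larger if most eyes have mild damage and crowd into one or two intervals, and the classifier also loses the ordering of the classes during training.

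Then I consider sampling. Grouped folds prevent leakage, but 50 patients leave each correlation uncertain by roughly 0.15 to 0.2 either way. Paired differences will be tighter, though they may well include zero.

I would conclude that all three show moderate predictive ability, with the forest and support vector regressor indistinguishable. She cannot conclude that exemplar learning is inherently worse, because algorithm and discretisation are confounded. She should round the regressors' held-out predictions to the same midpoints, which I expect to narrow the gap appreciably, or train all three on the same five classes, and then bootstrap the paired differences.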